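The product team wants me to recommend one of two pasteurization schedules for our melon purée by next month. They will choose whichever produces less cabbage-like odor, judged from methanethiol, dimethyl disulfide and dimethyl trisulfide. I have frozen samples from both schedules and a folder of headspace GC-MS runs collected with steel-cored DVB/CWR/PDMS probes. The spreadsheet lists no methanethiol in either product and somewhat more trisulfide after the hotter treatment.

I cannot rank the schedules from this spreadsheet. Steel-cored probes can miss methanethiol even at hundreds of µg/kg, carbon coating or not, and may inflate polysulfides. That extra trisulfide could partly be thiol oxidized on steel, though the mechanism is unproven.

The decisive change is the sampler. I will use a thin-film SPME device for surface area and one glass-jacketed PDMS stir bar for capacity. A second bar is unnecessary.

Both get an hour under nitrogen at 230 °C, or three hours between uses. I will seal 3 g of purée with internal standard in a 20 mL vial, hang both devices at a fixed headspace depth, and extract for 150 minutes at 40 °C. I will not stir, as an untested precaution against oxidation.

They then share one tube for splitless desorption at 50 mL/min: 30 °C for 1.5 minutes, then 100 °C/min to 240 °C, held for five minutes. I will trap on Tenax TA at −10 °C, heat it to 240 °C for five minutes, and inject splitless onto a 60 m wax column. These settings are serviceable but unoptimized.

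Support comes mainly from spikes on one instrument, and other labs report mixed results, so I must test our film and detector with melon. I will try 60 to 180 minutes, stopping when signals plateau or precision slips, and confirm the sampler near 10 µg/kg. I will also spike methanethiol alone and look for growing polysulfide peaks, which a mixed standard would hide.

Calibration goes in purée. Detection and quantitation limits are 3σ/S and 10σ/S, with σ the standard deviation of the lowest standard's response and S the slope. Anything under 5 µg/kg needs spike verification. Methanethiol responds roughly 70 to 100 times more weakly than the other two, so my recommendation must rest on calibrated concentrations of each.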